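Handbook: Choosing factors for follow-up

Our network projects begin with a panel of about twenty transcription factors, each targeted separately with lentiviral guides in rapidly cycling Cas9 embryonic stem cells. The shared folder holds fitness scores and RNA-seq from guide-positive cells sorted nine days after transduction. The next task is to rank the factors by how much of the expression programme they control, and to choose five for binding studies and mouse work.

1. **Mark factors with few day 9 changes as unresolved.** A broad response on days 3–5 can be gone within a week of transduction, through outgrowth of functional cells or compensation. Ranking now could discard major regulators, whatever their fitness scores.
2. **Obtain early profiles before eliminating anything.** Reprofile the panel on day 4, taking essential factors on day 2, with controls harvested alongside. Include strong late responders, because late lists favour indirect effects.
3. **Follow several factors across days 2, 3, 4, 5 and 7.** Support for this window is limited and varies between labs, so verify it in our cells.
4. **Estimate each null fraction, f, preferably by protein staining.** Sorting leaves a mixture, in which an r-fold change reads as roughly 1 − f + fr. Poor editing can therefore resemble a minor role.
5. **Rank on the earliest reproducible signatures.** Count genes passing FDR 0.1 with absolute log2 changes over 0.2, requiring consistency across three guides and a fresh experiment. Then choose the five, and let the binding studies address which targets are direct.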